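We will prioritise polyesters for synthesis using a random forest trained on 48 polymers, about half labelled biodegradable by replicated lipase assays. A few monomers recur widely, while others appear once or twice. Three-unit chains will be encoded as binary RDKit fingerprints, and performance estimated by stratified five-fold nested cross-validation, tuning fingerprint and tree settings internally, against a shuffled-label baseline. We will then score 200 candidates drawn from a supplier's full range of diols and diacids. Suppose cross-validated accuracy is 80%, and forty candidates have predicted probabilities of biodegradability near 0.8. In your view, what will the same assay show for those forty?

The obvious reading is that about 32 of the forty will degrade. The classes are balanced, tuning is nested, and 80% accuracy on 48 polymers is well above chance, although its sampling uncertainty is roughly eleven percentage points either way.

That forecast requires the candidates to resemble the training set about as closely as the held-out polymers did. With a few monomers recurring widely, random folds will usually test a polymer whose diol or diacid also appears in training. The forest can score well by recognising those monomers, and neither nesting nor shuffling the labels distinguishes this from learning transferable chemistry. A supplier's full range will include many candidates with unfamiliar branching, rings or heteroatoms, often in both monomers.

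A score of 0.8 is an average of tree votes, with no guarantee of calibration. Very unfamiliar structures often score nearer 0.5, which offers some protection. However, a candidate can share the aliphatic ester fragments of the training positives while carrying a substituent that blocks the lipase, and the trees cannot penalise a feature they have never seen. Binary fingerprints of three-unit chains also represent methylene run length and crystallinity poorly, though both strongly affect enzymatic attack.

To gauge the gap, repeat the validation with all polymers containing a given monomer held out together, and compare it with a model using monomer identity alone. Then sort the forty by whether both, one or neither of their monomers is well represented in training, and synthesise a few from each group first.

The expectation of 32 positives does not hold for a pool this broad. Close relatives of the training positives may approach that rate, while those built from unfamiliar monomers will probably pass less often. I would expect fewer than 32 overall, with the size of the shortfall known only after that pilot assay.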